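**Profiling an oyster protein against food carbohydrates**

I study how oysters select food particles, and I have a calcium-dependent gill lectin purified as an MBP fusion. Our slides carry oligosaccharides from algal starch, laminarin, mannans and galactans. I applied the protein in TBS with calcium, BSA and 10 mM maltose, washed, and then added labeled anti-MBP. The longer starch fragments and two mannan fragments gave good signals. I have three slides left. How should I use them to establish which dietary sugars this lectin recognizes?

**Best answer**

Change the competing sugar to maltotriose before using another slide. MBP binds starch fragments itself, and 10 mM maltose can leave it attached to maltotriose and longer chains.

A competitor weakens apparent affinity at one site by 1 + [competitor]/Kd, where Kd is the competitor's. At 10 mM, maltose (Kd about 1 µM) gives roughly 10,000-fold. That sounds sufficient, but the printed chains bind more tightly than maltose, and their density probably adds avidity. Maltotriose (Kd about 0.16 µM) gives roughly 60,000-fold.

1. Make TBS at pH 7.4 with 0.1% BSA, your usual calcium and **10 mM maltotriose**.
2. Let the fusion stand in it for 15 minutes, then incubate it on the array as before.
3. Keep 10 mM maltotriose in your separate antibody incubation. Confirm that the antibody recognizes sugar-bound MBP, or a blank control will be meaningless.
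4. Put **1 mM maltotriose in every wash**, along with calcium. At each washing stage, use two washes with 0.01% Tween-20 and one without. Spin dry after the last stage and scan.
5. Use the other two slides for MBP alone, one with maltotriose and one without, at the fusion's molarity and with the same detection. The starch series should light up only without competitor. Look hardest at the longest chains.
6. Accept a glycan when all its replicates are positive with the fusion and it is negative with blocked MBP. If the tag still binds, a further run needs less protein or more maltotriose in the washes.

The recipe has only qualitative support, and the wash concentration is its least certain part. TBS and sequential detection are reasonable but untested variations, so your controls matter.

Finally, starch spots going dark would not prove that the lectin ignores starch, since maltotriose might inhibit it too. Settle that with an MBP-free version.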